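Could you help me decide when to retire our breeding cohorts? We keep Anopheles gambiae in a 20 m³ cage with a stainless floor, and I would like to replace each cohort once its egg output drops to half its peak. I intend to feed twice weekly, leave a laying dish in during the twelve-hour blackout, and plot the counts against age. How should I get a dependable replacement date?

First make the counts dependable. During a blackout, females often lay on reflective flooring, so your curve could track missed eggs as well as ageing. On every collection night, stand the dish near their resting shelter before dusk and keep a dim lamp focused on it until morning, on a supply the room timer cannot cut. Use the least light that makes the dish visible. This rests on practical experience only, so check the floor each morning. Once few eggs land there, hold the setting constant and read the halfway age from those collections.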